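When you break something in a cell on purpose, you often break something else by accident, and then blame the whole result on what you meant to break. Take TDP43, a splicing protein that forms droplets. Replacing all the aromatic residues in its disordered segments stops droplets and harms splicing, so droplets seem necessary. But replace only the phenylalanines, and droplets vanish while splicing largely survives. The broader change also removed tryptophans that splicing needed.

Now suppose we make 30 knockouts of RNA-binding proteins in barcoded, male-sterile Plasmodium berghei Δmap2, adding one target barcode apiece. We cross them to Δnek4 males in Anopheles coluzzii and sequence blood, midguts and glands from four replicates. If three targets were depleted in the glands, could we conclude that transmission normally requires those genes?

Notice that every parasite in the pool has a second lesion, which we are treating as perfectly selective. Like the aromatic replacement, it may remove more than advertised. Male fertility stands where droplets stood, and development in the mosquito is the function we assumed we had spared. Our three genes might matter only in parasites already weakened, and we would overstate their importance.

Indeed, Δmap2 appears not to be neutral after fertilization. Its barcode makes up a consistent 50% in blood, but a smaller, highly variable share in oocysts and sporozoites. The evidence is thin, and defective sporozoite development is only the suspected cause. So call those hits provisional. Calculate background over background plus target reads for each replicate and stage. Dropping background reads from target scores fixes the denominator, but cannot undo genetic interactions. Repeat in Δhap2, piloted through to day 21 glands, and confirm hits with clonal knockouts.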